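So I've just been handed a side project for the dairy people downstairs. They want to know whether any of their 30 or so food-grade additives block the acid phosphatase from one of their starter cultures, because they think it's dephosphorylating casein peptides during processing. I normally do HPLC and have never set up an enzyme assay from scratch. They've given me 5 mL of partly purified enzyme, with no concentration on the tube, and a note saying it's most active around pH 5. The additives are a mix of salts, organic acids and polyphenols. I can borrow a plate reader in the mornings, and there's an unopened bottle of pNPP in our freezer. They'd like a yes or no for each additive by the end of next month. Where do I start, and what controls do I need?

Start by finding an enzyme dilution that gives a linear rate. You don't need its concentration. Keep it on ice, and freeze small aliquots once you know one survives thawing.

In a clear plate, mix 50 µL of 200 mM sodium acetate at pH 5, 10 µL of water or additive, and 20 µL of enzyme. After 10 minutes, add 20 µL of fresh 5 mM pNPP. Incubate at 30 °C, stop with 100 µL of 1 M NaOH to develop the yellow colour, and read at 405 nm.

Try threefold enzyme dilutions for 10, 20 and 30 minutes, choosing one that rises linearly to about 0.8. Then measure Km and use pNPP near that value, so that you catch competitive inhibitors.

Ask which pH matters in their process, since an additive that does nothing at the enzyme's optimum may inhibit at another pH. If it's about 5, that's all you need. Otherwise test at theirs too (MES suits milk at pH 6.6), rechecking linearity and Km.

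Screen in triplicate at the process concentration and ten times that, adjusting stocks to the assay pH first. Include these controls at each pH:

- Enzyme with solvent alone defines full activity.
- Wells without enzyme give the background.
- Fluoride at 10 mM should inhibit, though less strongly at higher pH.
- Each additive needs a blank with enzyme added after the NaOH, because polyphenols brown in alkali.
- Matched sodium chloride reveals simple salt effects.

Call it a yes if activity halves at the process concentration and pH on two separate days. Confirm hits by HPLC on casein peptides, ideally in their product, since milk proteins mop up polyphenols.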